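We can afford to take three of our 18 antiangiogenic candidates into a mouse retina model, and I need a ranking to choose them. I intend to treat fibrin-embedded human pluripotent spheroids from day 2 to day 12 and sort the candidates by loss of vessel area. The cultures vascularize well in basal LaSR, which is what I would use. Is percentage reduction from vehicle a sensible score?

Your ranking could depend on the medium, so settle that before choosing a score. There is a human line whose untreated networks in fibrin end up similar with or without VEGF and FGF2, yet DAPT prevents evident vessels with them and roughly preserves area without them. Your plan would rank such a compound near the bottom. Conversely, supplements understate vessel loss with LDN-193189.

Test all 18 in basal LaSR and in LaSR containing 50 ng/ml VEGF plus 20 ng/ml FGF2, refreshing every three days. Confirm that both sets of vehicle controls form networks. On days 12–14, calculate percentage loss as 100 × (1 − treated area / mean vehicle area in the same medium). Also record branch count, length and diameter, and note sheets and rounded cells separately.

A supplement-only hit is not thereby specific to angiogenesis, since it might interact with strong growth factor signaling however vessels form. Keep two rankings without averaging them, repeat the leaders from each, and choose your three from those that hold up.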